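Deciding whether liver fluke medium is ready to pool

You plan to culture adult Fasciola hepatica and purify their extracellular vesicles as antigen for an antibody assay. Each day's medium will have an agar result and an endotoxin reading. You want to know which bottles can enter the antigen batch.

Run a mycoplasma-specific assay on every day's medium before pooling. Agar and endotoxin tests miss these organisms, and purification carries them along with vesicles. Withhold positive bottles and confirm by PCR.

Following a positive, try washing and culturing fresh flukes with ciprofloxacin, penicillin, streptomycin and amphotericin B. This combination gives negative harvests from Ascaris suum, whose need for ciprofloxacin has been noted only briefly. It is unproven in flukes, so retest.

Admit a bottle only when its plate is clear and its mycoplasma assay is negative with working controls.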